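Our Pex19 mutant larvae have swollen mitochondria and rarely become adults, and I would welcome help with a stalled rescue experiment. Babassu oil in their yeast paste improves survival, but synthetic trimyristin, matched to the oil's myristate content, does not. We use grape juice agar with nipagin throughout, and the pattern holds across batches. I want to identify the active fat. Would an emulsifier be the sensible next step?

Improving delivery is the customary response, but it assumes that the shared medium affects all treatments equally. Nipagin can harm mitochondria, and combined with mild toxicity from a synthetic fat it could conceal rescue while the oil still works. Masking is known from only one fly mutant and this mechanism is unproven, so test it directly before adding an emulsifier.

Pour fresh agar with and without nipagin, and make sure the paste contains none. On each, offer plain paste, trimyristin or babassu oil exactly as before, to both mutants and healthy larvae. Start with at least five plates of 25 first-instar larvae per condition, and record microbial growth. Even small losses among healthy larvae suggest adverse effects.

For each agar, subtract survival on plain paste from survival on trimyristin. Then subtract the gain with nipagin from the gain without it, estimating uncertainty across plates. A clearly positive difference indicates masking. If trimyristin rescues, compare it with the oil before giving it full credit. If it still fails, turn to purity, dose, uptake and combinations.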